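Two microlitres is reportedly all that a rapid nanopore library reaction tolerates of DNA in one commercial elution buffer. Pipetting more to reach the recommended DNA mass can give a worse library. The buffer seems to inhibit the preparation, possibly through its sodium azide, so users cap the volume and add water.

Veterinary PCR has a related difficulty. DNA from a sheep's nasal swab may test negative for a respiratory mycoplasma when used neat, yet positive when diluted tenfold. The extract inhibits amplification, perhaps through its abundant background DNA. In each case, a sample delivers both the material that a reaction needs and something that obstructs it.

Consider a case from protein processing.

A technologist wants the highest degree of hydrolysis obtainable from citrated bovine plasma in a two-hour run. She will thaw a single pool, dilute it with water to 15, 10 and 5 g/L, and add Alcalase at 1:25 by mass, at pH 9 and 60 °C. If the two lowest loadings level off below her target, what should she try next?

The plasma corresponds to the extract, its dissolved small molecules to the obstructing material, and Alcalase to the enzymes acting on DNA. Her values will be depressed, and the plateau could persuade her to abandon an attainable target.

The analogy suggests adding still more water, but here it is imperfect. Diluting a DNA extract leaves the reaction's enzyme dose intact. She reduces enzyme in step with plasma, so each unit faces the same burden of contaminant. This may explain why hydrolysis at 5 g/L remains about a third below what the proteins allow.

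She should remove the solutes by cold dialysis against distilled water, with a membrane of about 14 kDa, until the water's conductivity settles near 1 µS/cm. She must then redetermine protein and base every dilution and dose on the new value. With untreated controls at the highest and lowest loadings, she can expect about 10–13% from those and about 19% across the dialysed series.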